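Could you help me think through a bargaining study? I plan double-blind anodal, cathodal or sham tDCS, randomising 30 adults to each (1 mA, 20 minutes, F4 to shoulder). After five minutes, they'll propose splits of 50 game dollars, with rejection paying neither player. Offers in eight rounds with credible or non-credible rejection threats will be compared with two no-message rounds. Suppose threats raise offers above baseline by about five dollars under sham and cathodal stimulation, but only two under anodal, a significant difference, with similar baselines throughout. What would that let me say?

I'd first ask what else the stimulation could do. It might make people generally more willing to take risks. But a low offer risks rejection in the no-message rounds too, so a shift large enough to remove three dollars of a five-dollar concession should also lower baseline offers. Yours are similar, making that explanation unlikely unless baselines are firmly anchored at an even split.

The electrodes and saline also cause tingling, which could distract people from the messages. At 1 mA this is usually mild, and your cathodal group receives broadly similar sensations while behaving like sham, so I wouldn't expect it to explain the difference.

Finally, the shoulder return avoids placing a second electrode over cortex, but current still spreads beyond F4. That limits anatomical precision without undermining the randomised comparison.

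You could say that anodal stimulation over right prefrontal cortex reduced concessions to rejection threats by about three dollars, or 60%, with no detectable change in baseline offers and no opposite cathodal effect. To say that it changed how people judge credibility, you would additionally need a stimulation-by-credibility interaction, which the pooled result doesn't supply.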